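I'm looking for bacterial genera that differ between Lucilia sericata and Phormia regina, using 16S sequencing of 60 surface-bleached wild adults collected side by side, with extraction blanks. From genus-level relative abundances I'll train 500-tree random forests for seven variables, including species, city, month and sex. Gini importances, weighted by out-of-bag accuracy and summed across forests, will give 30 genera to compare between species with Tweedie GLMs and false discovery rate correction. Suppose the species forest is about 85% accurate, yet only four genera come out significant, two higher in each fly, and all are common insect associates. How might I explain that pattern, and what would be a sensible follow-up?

Your two results need not conflict, since a forest can classify well from a few strong differences plus several weak ones. Collecting side by side and bleaching both species alike also removes most of the obvious environmental and handling differences.

The 30-genus cutoff could omit something, especially as six forests rank genera for other variables. However, a genus that strongly separates the flies should score highly in an accurate species forest and survive. Omissions will mostly be rare or weakly differing genera, which 60 flies would struggle to establish anyway.

Selecting and testing on the same flies does make the false discovery correction optimistic. That could promote a borderline genus, but it cannot explain the out-of-bag accuracy, which precedes selection. Assuming reasonably balanced species counts, 85% indicates a real difference.

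Relative abundances also share a denominator that may differ between species, so two genera expanding in one fly could make the others look depleted. This matters if the expanding genera take up a large share of reads, and it would affect which genera differ in absolute terms.

The likeliest explanation is that both flies acquire a largely shared community from similar food and breeding sites, with modest differences in feeding or gut conditions favouring a few common associates. I would confirm that the four are scarce in your blanks and survive correction across all adequately prevalent genera, adjusting for city, month and sex. Then measure them, alongside total 16S, by qPCR in newly collected flies.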